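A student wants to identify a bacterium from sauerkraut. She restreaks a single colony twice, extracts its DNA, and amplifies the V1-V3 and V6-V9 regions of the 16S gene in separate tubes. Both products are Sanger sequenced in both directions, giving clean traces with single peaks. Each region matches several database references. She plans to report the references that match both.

The data are two clean consensus sequences from one purified isolate, so there are no mixture proportions to estimate.

**1. Could adding the second region lengthen her candidate list?**

No. That can happen when separately amplified regions from a community are combined in a mixture model. Such a model fits read counts, assuming that each reference contributes equally to every region it amplifies. If PCR favors a species in one region, the fit may explain the surplus by adding references, and erroneous reads can recruit more. With those data, she would reconstruct each region alone as well as jointly and compare their ambiguity.

Here, PCR yield never enters the calculation, and scattered errors in individual molecules do not show in the consensus. She is taking a true intersection, which cannot be longer than the shorter list. Her plan is sound.

**2. How should she carry it out?**

She should trim the primers and poor-quality ends, then assemble the forward and reverse traces into one consensus per region. Next, she should search both sequences against the same database, using references that cover both regions so that none is rejected merely for being incomplete. For each region, she should list every reference that matches across the whole trimmed sequence, making sure that the search has not cut off tied hits. Finally, she should keep the references found on both lists. If none remains, she should recheck the traces and tube labels and consider whether her organism is missing from the database.

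**3. What can she conclude?**

If all remaining references belong to one species, she can report it as the best-supported 16S identification in that database. If several species remain, she should name them all. Close relatives can share a 16S sequence, so separating them may require another gene.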